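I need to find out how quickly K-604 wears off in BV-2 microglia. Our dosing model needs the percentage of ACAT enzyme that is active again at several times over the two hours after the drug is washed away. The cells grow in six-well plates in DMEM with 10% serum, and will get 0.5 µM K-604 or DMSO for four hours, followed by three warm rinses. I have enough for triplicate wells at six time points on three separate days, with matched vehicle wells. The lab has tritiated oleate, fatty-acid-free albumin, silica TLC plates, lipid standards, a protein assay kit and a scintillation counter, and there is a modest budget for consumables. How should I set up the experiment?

Having tritiated oleate makes a live-cell pulse tempting, but I should first ask what the treatment leaves behind after the drug is gone. Blocking an enzyme tends to pile up its substrate. Extra cholesterol could drive a burst of esterification after washout, which I would mistake for recovered enzyme, and vehicle wells would have no such backlog.

Solubilizing ACAT and supplying excess cholesterol should remove that difference, provided the remaining inhibition survives. Only trying it could establish that, and K-604 has been found, in limited testing, to stay inhibitory in CHAPS lysates assayed in mixed micelles. My no-washout samples must show clear inhibition before I trust the curve.

I will collect those samples and others at 15, 30, 60, 90 and 120 minutes, in triplicate on three days. Each lysate will receive identical cholesterol-rich micelles and about 10 nmol of albumin-bound labelled oleoyl-CoA, which I will order. After ten minutes at 37 °C, I will isolate cholesteryl ester by TLC and express counts per milligram as a percentage of matched vehicle.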